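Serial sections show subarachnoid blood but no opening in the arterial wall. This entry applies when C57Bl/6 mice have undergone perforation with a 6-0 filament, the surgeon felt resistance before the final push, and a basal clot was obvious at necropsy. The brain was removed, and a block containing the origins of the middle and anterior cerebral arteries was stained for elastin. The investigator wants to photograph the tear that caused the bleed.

The likely cause is that the block starts too far distally. In C57Bl/6 mice, most punctures appear to lie in the proximal intracranial internal carotid artery. It turns roughly 55° just after entering the skull, and a stiff filament probably carries straight on. That bend can also produce the resistance the surgeon felt.

If the skulls were saved, examine their arterial stumps. For future animals, cut the artery under direct vision, flush with the inner opening of the carotid canal. Make the distal cuts beyond the bifurcation, keeping a middle cerebral stump and the proximal anterior cerebral artery for the less common sites. Section from the proximal end until you find a breach with intact vessel on each side. If breaches are repeatedly absent or touch the cut edge, consider decalcifying bone and artery together.

These margins have not been validated histologically. Check them in freshly euthanized mice by advancing the filament about 2 mm beyond resistance, leaving it in place and tracing it from the canal. Repeat whenever the strain or filament changes.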